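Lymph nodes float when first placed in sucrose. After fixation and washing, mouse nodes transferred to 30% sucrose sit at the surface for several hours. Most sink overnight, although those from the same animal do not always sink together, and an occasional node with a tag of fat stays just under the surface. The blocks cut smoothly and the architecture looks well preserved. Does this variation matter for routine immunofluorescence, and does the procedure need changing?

No, the variation doesn't matter, and the procedure doesn't need changing. Fixed tissue is less dense than 30% sucrose, so it floats until the sucrose has diffused in. Nodes differ in size, capsule and fat content, so even those from one animal sink at different times. Fat stays buoyant however long it soaks, and can hold up a fully infiltrated node.

Sinking is only a convenient sign of equilibration. Smooth cutting and well preserved architecture are better evidence that cryoprotection has worked.

A few habits keep it consistent:

- Give all nodes about the same time, usually overnight to 24 hours at 4°C, in at least ten to twenty tissue volumes. Gentle rocking keeps floaters wet.
- Embed a fatty floater with the rest, since overnight is ample for a mouse node. Trim the tag if it comes away easily, but leave a little rather than tear the capsule.
- Blot off surface sucrose and let the nodes sit in OCT for 15 to 30 minutes before freezing, which helps them stay in the section.
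- Keep fixation time the same between groups, because it affects staining much more than a few extra hours in sucrose.

If a large, fat-free node is still floating in the morning, tap off any bubbles and give it another day. You would only need to revisit the method if sections began to show ice-crystal holes, in which case freeze faster and lengthen the soak.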